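Antibody mapping aims to discover where antibodies land. For one HIV envelope protein, researchers restore a missing sugar and assign any blocked antibodies to the spot it covers. However, that mutation also shuts out antibodies to a nearby surface, inflating the count. A change made at one site need not act only there.

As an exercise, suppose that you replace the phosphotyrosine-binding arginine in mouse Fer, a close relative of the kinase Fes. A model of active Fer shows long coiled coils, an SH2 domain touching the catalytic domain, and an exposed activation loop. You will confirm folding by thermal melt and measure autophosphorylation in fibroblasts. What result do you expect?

To solve this, match the pocket to the sugar's spot, and the interdomain contact to the nearby surface. Activity may fall because binding is lost, because the contact is disturbed, or both. Assigning the entire fall to binding could exaggerate its importance.

In Fes, an arginine-to-methionine SH2 domain stays folded yet shows a perturbed activating surface without ligand. That is one substitution in one kinase, with uncertain consequences, so for Fer it is only a suspicion. Test it by recording ligand-free ¹H-¹⁵N HSQC spectra of wild-type and mutant Fer SH2 domains at identical pH, salt, temperature and concentration. Map vanished peaks and clear shifts onto the model. A selective mutant should show changes only around the pocket. If they spread to the interface, try another substitution before attributing lost activity to binding.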